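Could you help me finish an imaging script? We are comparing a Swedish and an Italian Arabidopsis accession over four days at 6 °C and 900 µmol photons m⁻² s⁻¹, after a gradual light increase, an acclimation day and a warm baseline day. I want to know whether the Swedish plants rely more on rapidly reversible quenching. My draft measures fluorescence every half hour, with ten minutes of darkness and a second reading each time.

I would change both timings, because your draft could create some of the stress you want to measure.

Move to one measurement cycle per hour. Under cold, bright conditions, more frequent saturating pulses can set plants back substantially, however negligible their share of the day's light. Also cut the darkness to two minutes. Most rapid quenching relaxes by then, and longer spells can trigger stress responses of their own.

Take Fo and Fm before dawn. In each cycle, record F′ and Fm′, switch off the lights for two minutes, and pulse for Fm″. The quantity you want is fast NPQ = Fm/Fm′ − Fm/Fm″. The remainder, Fm/Fm″ − 1, combines photoinhibition with zeaxanthin effects and chloroplast movement.

These timings come from limited experience, so verify them in both accessions. Reserve plants that share the treatment but get only predawn readings, plus one ΦPSII reading on the final afternoon. If the hourly plants show lower daily Fv/Fm or final ΦPSII, spread the cycles further apart. Use a separate set for any minute-by-minute kinetics.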